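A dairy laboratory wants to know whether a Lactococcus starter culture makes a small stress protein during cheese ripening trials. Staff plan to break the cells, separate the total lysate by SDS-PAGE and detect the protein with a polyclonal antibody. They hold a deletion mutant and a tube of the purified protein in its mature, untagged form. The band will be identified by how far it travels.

A hasty reading would dismiss a slightly high band as another protein. Yet distance travelled reflects both the molecule and its surroundings. If pure protein travels d, the same protein in lysate travels d − s, where s is any slowing. Standard mixed into equally loaded mutant lysate also travels d − s, so comparing against that mixture cancels s. Include it from the outset, and accept a matching band absent from the mutant alone. Slowing is documented narrowly, for CfaB in E. coli, so measure s against a pure lane.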